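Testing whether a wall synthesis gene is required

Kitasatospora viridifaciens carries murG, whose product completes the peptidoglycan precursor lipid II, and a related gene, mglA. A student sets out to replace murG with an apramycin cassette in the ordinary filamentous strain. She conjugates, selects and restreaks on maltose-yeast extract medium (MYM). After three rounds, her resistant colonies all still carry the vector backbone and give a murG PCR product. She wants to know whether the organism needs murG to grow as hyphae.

Her plates cannot settle the question, because creating a mutant and maintaining it can require different conditions. MglA can replace MurG, and an established deletion strain grows and sporulates normally on MYM, yet selection there can yield nothing.

She should recover the mutant on L-phase medium (LPMA). This contains 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, with 25 mM magnesium chloride and 5% horse serum added after autoclaving.

Plate the conjugation at 30°C and overlay after about 20 hours with apramycin (50 µg/mL) and nalidixic acid. Allow one to two weeks. Keep all restreaking on LPMA, since the gene disappears at the second crossover. Test resistant, backbone-free colonies by sensitive PCR for any remaining murG. Only then transfer them to MYM, without delay, and compare their hyphae with the parent's after a week.

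The evidence covers one gene in one species, and the mechanism is unknown. Parallel selection on MYM, with a dispensable gene as a control, checks the medium effect.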